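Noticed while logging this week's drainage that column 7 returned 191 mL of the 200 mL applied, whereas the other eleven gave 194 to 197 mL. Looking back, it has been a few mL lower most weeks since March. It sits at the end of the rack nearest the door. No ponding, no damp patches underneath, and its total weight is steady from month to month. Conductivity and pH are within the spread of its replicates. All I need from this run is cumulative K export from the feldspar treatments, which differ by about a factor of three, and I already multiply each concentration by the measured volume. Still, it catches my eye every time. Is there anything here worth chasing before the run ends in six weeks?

No, there's nothing here worth chasing. Column 7 is returning only 3 to 6 mL less than the others, about 2 to 3%, and the likeliest reason is a little extra evaporation in the draught from the door. Its steady weight shows that water isn't accumulating, and you have no sign of a leak or of different chemistry.

Evaporation removes water and leaves the K behind, so multiplying each concentration by the measured volume already accounts for it. Even if those few millilitres were escaping as liquid and taking K with them, you would underestimate that one column's export by only 2 to 3%, which can't affect a threefold difference between treatments.

Keep column 7 in the analysis without any correction, and leave it where it is for the last six weeks. A line in the log noting its position and slightly lower recovery is enough. It would only deserve another look if the volume dropped sharply or its weight began to climb, and your usual measurements would catch either.

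When you set up the next run, randomise the treatments along the rack, if you don't already, so that the spot by the door doesn't always fall to the same one. For this run, carry on as you are.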